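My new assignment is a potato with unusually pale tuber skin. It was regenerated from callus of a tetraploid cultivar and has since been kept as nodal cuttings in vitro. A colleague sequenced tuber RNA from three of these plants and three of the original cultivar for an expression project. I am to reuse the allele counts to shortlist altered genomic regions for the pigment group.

Can I treat these three plants as one genotype? A regenerated shoot can contain several lineages, and cuttings may inherit them unequally. Intersecting the calls could discard the most widespread deletion just because one cutting escaped it, while summing counts would dilute it.

I'll start from SNPs heterozygous in every control, requiring depth above 10 and at least six reads per allele. Each pale plant then gets its own chromosome plot against that baseline. Support must come from consecutive, adequately covered genes shifting together more than they do between controls.

With four copies, an allele unique to the deleted one should drop from 1/4 to roughly (1−f)/(4−f), where f is the share of affected cells. Half the cells would give 1/7, so I need good depth and cannot insist on zero.

Every convincing region goes forward, even from one plant. Two genomic sites per region, typed in dozens of plants and the parent across skin, flesh, leaf and root, will address expression bias, prevalence and chimerism. Digital PCR will check dosage. Only point markers must appear in all three plants, and everything remains a candidate for the color change.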